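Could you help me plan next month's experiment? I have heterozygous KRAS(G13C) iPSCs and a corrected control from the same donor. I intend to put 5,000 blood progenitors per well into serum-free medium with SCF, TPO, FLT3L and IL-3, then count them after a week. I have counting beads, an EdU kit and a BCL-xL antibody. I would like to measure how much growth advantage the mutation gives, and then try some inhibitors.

Add cultures without IL-3 before you change anything else. In your planned medium, expect fewer mutant cells than corrected cells. In SCF plus FLT3L, expect the mutants to cycle and survive better. Mutant RAS may make up for weak stimulation but cause stress under IL-3, although that explanation is unproven.

Here is how I would run it.

1. Sort lineage-negative CD34+CD43+ cells and seed your 5,000 from that gate. Mutants make progenitors less efficiently, so unsorted inputs would be unequal.
2. Give both lines SCF plus FLT3L, the same pair with IL-3, and your complete cocktail. Add single cytokines and further combinations as cell numbers allow.
3. After a week, multiply viable events by beads added and divide by bead events. Divide mutant yield by corrected yield for each condition. Repeat with independent differentiations, because there is no established effect size to borrow.
4. Use your EdU kit in both lean and rich media, and measure death separately by Annexin V/7-AAD and sub-G1. Leave dying cells in those two analyses. See whether cycling and death together explain your counts.
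5. Examine expression after culture, keeping to your matched pair, since freshly sorted genotypes look almost alike. Do not take a strong BCL-xL band as evidence that more mutants survived. The survivors can express more while their population falls behind.
6. Pick the inhibitor medium afterward. Poor viability in lean medium can make dose responses too noisy. Rich medium is workable, but the mutants are already handicapped there, so express each line's treated counts relative to its own vehicle wells.

Support for this comes from very few donors, and other groups have had mixed results. Use your first runs to check whether adding IL-3 really drops your ratio below one.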